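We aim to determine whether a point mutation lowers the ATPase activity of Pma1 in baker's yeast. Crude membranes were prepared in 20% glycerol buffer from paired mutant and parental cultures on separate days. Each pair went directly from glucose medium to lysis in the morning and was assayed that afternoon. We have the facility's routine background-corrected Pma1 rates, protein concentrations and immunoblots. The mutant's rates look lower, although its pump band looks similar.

The cells went straight from glucose to lysis, and their membranes were assayed within hours. Low activity beside a normal band would be suspect if cells had been starved, which costs about 80% of Pma1 activity, or membranes stored frozen, which costs about half even in glycerol. Together those treatments can leave only oligomycin-sensitive background in the vanadate-sensitive signal. Neither occurred here, and the rates are already corrected for background, so we will analyze them as they stand.

We will express each rate as nmol phosphate per minute per mg of protein and average the technical wells to give one value per culture. For each preparation day, we will calculate the log of the mutant-to-parent ratio. We will then compute the mean and its 95% t interval across days and convert both back to ratios.

Immunoblot intensities will be summarized in the same way. If the activity interval lies below one while abundance is comparable, we will conclude that the mutation reduces pump activity under these assay conditions. No storage pilot or repeat preparation is needed.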